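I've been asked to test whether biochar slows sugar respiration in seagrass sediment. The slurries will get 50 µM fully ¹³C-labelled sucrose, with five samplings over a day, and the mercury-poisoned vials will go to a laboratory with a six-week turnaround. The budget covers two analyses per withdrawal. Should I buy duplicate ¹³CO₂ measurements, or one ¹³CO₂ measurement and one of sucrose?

What strikes me is that the samples will wait far longer than the experiment runs, with the ingredients of the reaction still inside. Even slight residual activity can use up a lot of starting material over such a stretch. I'm reminded of ACE2, an enzyme that loses its purification tag during days in culture medium, probably by trimming itself. What gets harvested is no longer what the cells secreted.

In my vials, sediment microbes could go on turning sucrose into ¹³CO₂, since even a heavy dose of mercuric chloride doesn't reliably stop them. If biochar does slow consumption, its late samples will contain the most leftover label, and storage could erase the very difference I'm looking for. Duplicates could both be inflated and agree nicely.

I'll take the sucrose measurement, and make it on a separate, unpoisoned 2 ml frozen at −20 °C the moment each sample is drawn, time zero included. With twelve labelled carbons per molecule, a loss of 10 µM can explain at most 120 µM excess ¹³C. I'll work out that limit for each vial, then exclude and report those exceeding it beyond the combined measurement error.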